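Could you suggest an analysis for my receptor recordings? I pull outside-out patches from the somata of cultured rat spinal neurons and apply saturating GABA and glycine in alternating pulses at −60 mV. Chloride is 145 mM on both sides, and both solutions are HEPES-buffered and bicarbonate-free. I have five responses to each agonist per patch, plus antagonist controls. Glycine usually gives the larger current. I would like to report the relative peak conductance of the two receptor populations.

A hurried amplitude comparison would make one receptor population look too weak if its current reversed close to the holding potential. This is a concern for whole-cell synaptic recordings, where GABA-A and glycine responses may reverse 10–15 mV apart and well negative to calculated ECl. Those recordings call for separate current-voltage curves and slope conductances.

The suspected causes are poorly clamped dendrites, local chloride differences and bicarbonate flow. Your excised patches have no dendrites, face defined chloride on both sides, and have no added bicarbonate. Both currents should reverse near 0 mV, so the usual amplitude comparison is appropriate.

1. Keep patches with stable seals, and compare early and late responses for rundown.
2. Confirm from your controls that gabazine blocks the GABA response and strychnine blocks the glycine response.
3. Subtract the pre-pulse baseline, average the five sweeps for each agonist, and measure both peaks in the same way.
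4. Correct the holding voltage for junction potential and calculate g = I/(V − ECl), with ECl at about 0 mV.
5. For each patch, calculate I_GABA/(I_GABA + I_gly). This equals the peak conductance fraction because the common driving force drops out.
6. Summarize those fractions across patches, giving agonist concentrations and pulse duration. Working within patches limits the influence of membrane area.

Even in intact neurons, not every lab finds separated reversals. For a direct check in your preparation, apply both agonists a little above and below 0 mV on your next patch. Your present data can be analysed as they stand.

Describe the outcome as the balance of agonist-activated conductances in somatic membrane, since the receptor mixture at synapses may differ.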